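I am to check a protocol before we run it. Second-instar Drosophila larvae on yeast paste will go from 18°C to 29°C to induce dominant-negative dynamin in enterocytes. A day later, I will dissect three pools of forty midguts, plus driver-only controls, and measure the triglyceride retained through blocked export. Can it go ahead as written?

I have one look at a changing store, long after disturbing it. Wherever supply and removal both continue, a surplus can come and go unseen. Manganese injected into mouse cortex brightens some distant targets within hours, yet they fade by the next day, probably as clearance outstrips delivery.

My surplus is gut fat, and I could end up reporting that export is unaffected. With this block, droplets mount during the first 3–6 hours and have largely receded by 24, possibly because uptake falters too.

So I will change the harvest to about 6 hours. I will use prewarmed food, space out the shifts so that every pool has the same induction time, and verify retention by staining siblings with Nile red.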